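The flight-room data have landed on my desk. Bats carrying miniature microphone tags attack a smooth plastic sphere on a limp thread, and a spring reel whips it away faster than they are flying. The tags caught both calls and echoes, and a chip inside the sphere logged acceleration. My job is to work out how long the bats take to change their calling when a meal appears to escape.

What could the bat actually hear? While the thread tightens and spins the sphere, the chip registers motion but the echo should stay much the same. That head start might be as long as the reaction, though I must measure it on this rig. I'll line up echoes call by call in an echogram, find the sharp V where shrinking range turns to growing range, and count latency from its bottom. The chip will tell me how forceful each escape was, through RMS acceleration over the initial 500 ms with gravity taken out.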